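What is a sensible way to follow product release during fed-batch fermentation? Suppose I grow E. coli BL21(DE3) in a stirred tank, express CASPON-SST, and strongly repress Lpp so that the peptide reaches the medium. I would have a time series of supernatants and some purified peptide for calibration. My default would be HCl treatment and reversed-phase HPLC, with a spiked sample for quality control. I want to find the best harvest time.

Build the time course from SDS-PAGE of untreated supernatant. Under those conditions your default assay often overlooks nearly all extracellular CASPON-SST. The spike can still give a clear peak, because detecting added standard does not demonstrate recovery of what the cells produced.

1. Spin out the cells and keep the supernatant unfiltered and free of added acid.
2. Heat it in SDS sample buffer. Load several dilutions and a series of purified standards on one 10–20% Tricine gel.
3. Add a lane from an equally old knockdown culture without product induction. A strong host band at the product's position means you must confirm your band's identity first.
4. Stain with Coomassie and quantify the intact peptide alone, staying within the linear standard range.
5. Calculate g/L as micrograms in the band per microliter of original supernatant loaded.

Analyze the same early, middle and late samples by HPLC, and switch to it only when it reproduces the gel values. Meanwhile, choose your harvest time from the gel curve of intact peptide.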